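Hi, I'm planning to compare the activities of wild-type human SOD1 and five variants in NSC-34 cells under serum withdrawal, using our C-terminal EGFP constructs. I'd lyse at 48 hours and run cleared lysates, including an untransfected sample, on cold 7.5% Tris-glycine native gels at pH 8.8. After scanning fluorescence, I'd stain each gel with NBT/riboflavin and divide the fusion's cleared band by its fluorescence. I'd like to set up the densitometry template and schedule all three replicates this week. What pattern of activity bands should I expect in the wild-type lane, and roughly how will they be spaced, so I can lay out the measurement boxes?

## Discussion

Which active enzymes will reach the gel? NSC-34 cells supply mouse SOD1 and mitochondrial SOD2, and you add the fusion. Clearing removes aggregates, but wild-type fusion should be mostly soluble. A cold native gel should preserve both activity and fluorescence.

Does each fusion subunit pair with another fusion? Not necessarily. Human and mouse SOD1 can dimerize together. So I expect a mouse homodimer near 32 kDa, a mixed dimer near 60 kDa and a fusion homodimer near 88 kDa. Only the last two fluoresce.

Will those masses give a well-spaced ladder? I doubt it. Native mobility also depends on charge, and a 7.5% gel sieves proteins this small rather weakly. EGFP is distinctly negative at pH 8.8, and human SOD1 is more acidic than mouse SOD1. Each fusion subunit therefore adds both drag and pull. These could largely cancel. The mixed dimer should fall between the homodimers, but all three could crowd together. I can't be sure which homodimer will lead.

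Would that affect your ratio? Yes. Any mouse subunit inside the box adds activity without fluorescence. Cleared bands also broaden with load, so close neighbours merge. An inactive variant could then look active. Can the untransfected lane correct this? Only partly, because transfection moves some mouse enzyme into mixed dimers.

My expectation is a slow, possibly faint SOD2 band near the top, then three closely spaced SOD1 species that may appear as one broad clearing. I am fairly confident of the species and moderately confident of the crowding. Before fixing boxes or scheduling replicates, run one pilot with a wild-type dilution series beside untransfected lysate, and overlay fluorescence on activity. Box the fusion homodimer only if it stands clear. If it doesn't, move to a higher percentage gel so that size contributes more to the separation.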